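A biosensor trace can rise, flatten and then sag while antigen is still plentiful. Some antibodies leave their protein A support faster after binding antigen, a loss that a reference sensor in buffer misses. Binding therefore reads low.

Likewise, rinsing 293T producer cells to remove a repressing drug tends to reduce their multi-day yield, probably by loosening the cell layer. The mechanisms differ, but in each case a routine step seems to remove what the experiment needs to keep.

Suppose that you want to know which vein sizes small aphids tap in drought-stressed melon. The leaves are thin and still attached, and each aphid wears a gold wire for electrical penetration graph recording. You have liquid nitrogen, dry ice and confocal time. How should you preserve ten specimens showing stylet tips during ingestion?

Any method must bring coolant to a delicately attached specimen, and treatments can break attachments that were adequate during setup. Your aphid is as losable as the antibody or cells. Nitrogen aimed at it tends to tear it away, stylets included, leaving the tapped vein unidentified.

Antibodies can be coupled covalently and rinses skipped, but here we recommend shielding. Secure leaf and wire to a rotatable holder, and turn the settled aphid to hang underneath. During ingestion, pour onto the opposite face. Cover immediately with powdered dry ice, then sever the leaf into 95% ethanol at −78.5 °C. Only one freeze in two or three will retain stylets, so plan 20 to 30, plus spares for dissection.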